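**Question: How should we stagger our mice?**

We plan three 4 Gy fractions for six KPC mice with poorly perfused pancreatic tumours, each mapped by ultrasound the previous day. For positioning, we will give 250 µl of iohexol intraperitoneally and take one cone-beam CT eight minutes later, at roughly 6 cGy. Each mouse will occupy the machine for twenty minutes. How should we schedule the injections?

**Best answer.** People usually worry about the added imaging dose, but yours is only 1.5% of each fraction.

What caught my eye was the short wait combined with a poor blood supply. When a signal has to build gradually, looking early can make a capable tissue seem inert. That happens with intravenous Fenestra LC, which shows mostly vessels at an hour but lights up KPC tumours in patches a day later.

Your method, though, asks the tumour to absorb nothing. Intraperitoneal iohexol spreads around the organs and outlines them, and your ultrasound tells you which shape is the mass. Eight minutes is right for that.

Keep your timing, and inject each mouse eight minutes before its own scan, which puts the injections twenty minutes apart. The outline fades within 30 to 60 minutes, so give a fresh 250 µl at every session, making eighteen injections altogether.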